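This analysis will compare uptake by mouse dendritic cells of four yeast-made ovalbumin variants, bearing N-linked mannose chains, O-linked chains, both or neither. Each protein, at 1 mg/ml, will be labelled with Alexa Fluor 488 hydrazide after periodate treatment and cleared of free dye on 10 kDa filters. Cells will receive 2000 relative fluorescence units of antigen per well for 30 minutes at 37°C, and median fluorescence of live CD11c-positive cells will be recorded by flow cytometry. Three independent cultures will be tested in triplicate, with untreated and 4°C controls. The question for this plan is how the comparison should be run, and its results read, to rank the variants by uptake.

An ovalbumin molecule in this protocol meets periodate before it meets a cell. Periodate cleaves adjacent hydroxyls in its mannose rings, creating the aldehydes that capture the hydrazide. Terminal mannoses are prime targets, and their 3- and 4-hydroxyls are exactly what the mannose receptor and related lectins bind. The molecule therefore reaches the dendritic cell with its uptake signal damaged. Very mild oxidation could spare some residues, but labelling depends on this destruction, and its extent will vary between chain types.

The unglycosylated molecule has a different experience. With no sugar to oxidise, it acquires little dye, apart from side reactions or an oxidisable N-terminal serine or threonine. Brightness per molecule could easily differ by tenfold or more, as a rough estimate. Supplying 2000 fluorescence units would then mean much more protein for the dim variants, or a signal dominated by residual dye and contaminants. Equal fluorescence would compensate if uptake were proportional to concentration, but receptor uptake saturates, so the cells would experience quite different conditions. Neither untreated nor 4°C controls would reveal these problems.

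As planned, the fluorescence ranking cannot be read as uptake of the native variants, and it would probably understate any mannose advantage. All four should instead be labelled lightly on lysines with Alexa Fluor 488 NHS ester, without periodate. After measuring dye per protein, they should be supplied at equal molar concentrations, ideally across a short dose series. They can then be ranked by 37°C minus 4°C fluorescence, divided by brightness per molecule, with mannan competition testing mannose dependence.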